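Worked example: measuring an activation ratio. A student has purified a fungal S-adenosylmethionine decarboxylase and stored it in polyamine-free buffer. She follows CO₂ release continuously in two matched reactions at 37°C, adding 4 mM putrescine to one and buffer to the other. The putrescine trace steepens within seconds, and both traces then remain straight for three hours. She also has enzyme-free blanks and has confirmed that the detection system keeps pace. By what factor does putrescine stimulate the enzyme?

Subtract the matching blank from each slope, then divide the rate with putrescine by the rate without it.

This calculation can understate stimulation when activation is still developing during the measurement. The Trypanosoma brucei enzyme, for example, appears to respond slowly even to millimolar putrescine, so both of its reaction mixtures are given about two hours at 37°C before substrate is added. Here, however, the new slope appears within seconds and holds for hours. Activation is already complete, no preincubation is needed, and the student can report the ratio from her existing traces.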